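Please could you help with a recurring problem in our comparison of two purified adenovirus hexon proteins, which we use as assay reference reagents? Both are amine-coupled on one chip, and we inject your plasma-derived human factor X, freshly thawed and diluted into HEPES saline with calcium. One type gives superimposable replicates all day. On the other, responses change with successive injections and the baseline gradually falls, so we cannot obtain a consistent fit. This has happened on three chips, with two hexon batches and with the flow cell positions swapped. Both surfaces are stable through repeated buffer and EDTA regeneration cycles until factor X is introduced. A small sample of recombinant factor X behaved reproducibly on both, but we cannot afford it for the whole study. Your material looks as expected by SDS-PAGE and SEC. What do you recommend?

The likeliest cause is a trace of active factor Xa in the plasma-derived factor X, which can disturb SPR with some adenovirus types but not others. Hexon types differ in their exposed loops, so one may be clipped while the other survives, though that mechanism is unproven. This fits your recombinant result, and the amount needed could be invisible by SDS-PAGE or SEC.

I recommend treating an aliquot with 125 µM GGACK (EGR-chloromethylketone) for 30 minutes on ice. It irreversibly blocks the Xa active site and leaves the hexon-binding Gla domain alone. Then dialyze at 4°C into your HEPES saline with calcium to remove free inhibitor, recheck the concentration and keep samples chilled. Use treated factor X for both hexons throughout, since a shared untreated stock can still bias the comparison. Use a new chip, since cleaved surfaces will not recover, and inject treated material first and mock-treated material last. Check that the treated protein's affinity matches your recombinant result.

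To test for cleavage without spending a chip, incubate each hexon for a few hours with buffer, untreated factor X or treated factor X, then run a reducing gel. Fragments appearing only in the affected hexon with untreated material would settle it.

If drift persists, confirm inactivation with a chromogenic Xa substrate. To cover other proteases, add about 20 µM PPACK for thrombin, or fresh 1 mM AEBSF as a broader alternative, for 30 to 60 minutes at room temperature before dialysis. You can also try passing the factor X over benzamidine Sepharose or testing another lot, and request residual Xa activity data for it. Failing that, use single-cycle kinetics on fresh surfaces and reserve recombinant factor X for the decisive comparison of both hexons.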